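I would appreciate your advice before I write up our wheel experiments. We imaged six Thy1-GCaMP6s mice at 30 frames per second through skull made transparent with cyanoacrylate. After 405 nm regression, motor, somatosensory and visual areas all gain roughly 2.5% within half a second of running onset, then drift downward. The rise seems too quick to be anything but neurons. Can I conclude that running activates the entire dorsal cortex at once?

Your photons cross blood going in and coming out, so less blood means a brighter image. Under intact skull, running can thereby cause a rapid rise and downward drift even without an indicator, and 405 nm regression may not catch it.

Run GFP-only mice with comparable expression through the same surgery, imaging and regression. At matched speeds, claim activation only in areas where GCaMP clearly outstrips GFP. Cranial glass largely prevents the rapid artifact, while the drift remains. This rests on few data, so test it on your rig. Until then, report the neural contribution as undetermined.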